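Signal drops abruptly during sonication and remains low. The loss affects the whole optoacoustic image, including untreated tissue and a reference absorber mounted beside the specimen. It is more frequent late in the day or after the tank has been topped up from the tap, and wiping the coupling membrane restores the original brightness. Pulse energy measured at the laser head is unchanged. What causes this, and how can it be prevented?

This is almost certainly bubbles collecting on the coupling membrane. Tap water brings in dissolved gas, and degassed water reabsorbs air through the day. Sonication and warming drive that gas out of solution, and the bubbles block sound on its way to the detector and can scatter the light. That explains why the reference dims too, and why wiping restores the signal.

Fill the tank with freshly degassed water each session, and top up only from a degassed reserve, poured gently down the wall. Use a vacuum or membrane degasser, or boil water for 10 to 15 minutes and cool it in full, sealed, heat-safe containers. Aim for dissolved oxygen below about 2 mg/L, compared with 8 to 9 in air-saturated water. For long sessions, recirculate through a degasser or change the water at midday.

Let everything reach working temperature before mounting, and clean the membrane with a compatible mild detergent and rinse well, because bubbles cling to grease and scratches. Tilt it slightly if you can so that they slide away, and wipe it under water before starting. Soaking the specimen in degassed saline reduces the gas it brings in.

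To confirm the fix, repeat the same sonication in old and freshly degassed water while tracking the reference. With the laser off, a torch held at a grazing angle shows fine bubbles well. If drops persist in good water, move the membrane further from the focus, direct a gentle flow across it, or reduce the pressure or duty cycle.

Check the reference before every shot, and wipe if it has fallen by more than about 5 to 10%. In existing recordings, exclude frames after the drop from quantitative analysis, since bubbles shadow unevenly and dividing by the reference won't fully correct them.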